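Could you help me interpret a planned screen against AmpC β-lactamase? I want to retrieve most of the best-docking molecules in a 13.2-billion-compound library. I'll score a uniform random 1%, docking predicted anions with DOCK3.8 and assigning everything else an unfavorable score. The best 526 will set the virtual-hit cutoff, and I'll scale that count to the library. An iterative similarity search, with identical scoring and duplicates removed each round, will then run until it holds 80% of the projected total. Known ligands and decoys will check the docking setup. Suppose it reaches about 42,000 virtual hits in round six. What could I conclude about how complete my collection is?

I'll start with the denominator. A 1% sample is 132 million compounds, and 526 hits project to 52,600 in the library. Sampling error is about one over the square root of 526, or 4.4%, giving a rough 95% range of 48,000–57,000. For 42,000 to be less than half, the total would have to exceed 84,000, far beyond that uncertainty.

Could the similarity search get trapped in a few families? It could miss isolated chemotypes, but the random sample counts those without regard to similarity, so they are already in the denominator. Trapping would make the search stall short of its target. Duplicates are removed, and the original 526 contribute only about 1% of the collection.

I also wonder about the anion filter. Since both stages apply it identically, it cannot inflate the recovered fraction, although it limits the claim to predicted anions, a sensible choice for AmpC.

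I would conclude that you have about 80%, roughly 74–87%, of the library's predicted anions that meet your docking cutoff, with around 10,000 still uncollected. That meets your goal of retrieving most of them. The percentage describes molecules under this scoring scheme, so it need not equal your coverage of scaffolds or real inhibitors.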